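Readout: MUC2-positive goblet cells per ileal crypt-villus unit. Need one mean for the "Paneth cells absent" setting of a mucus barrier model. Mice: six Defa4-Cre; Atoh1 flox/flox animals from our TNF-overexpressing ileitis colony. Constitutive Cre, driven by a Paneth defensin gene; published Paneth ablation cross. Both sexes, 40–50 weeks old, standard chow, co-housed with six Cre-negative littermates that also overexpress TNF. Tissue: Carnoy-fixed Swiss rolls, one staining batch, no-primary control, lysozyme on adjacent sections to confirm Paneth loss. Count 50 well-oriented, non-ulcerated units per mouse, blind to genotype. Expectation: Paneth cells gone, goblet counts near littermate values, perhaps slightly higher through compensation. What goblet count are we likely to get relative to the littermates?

The measurement is well protected. Carnoy fixation preserves mucin, one staining batch and blind counting limit bias, and co-housed TNF-overexpressing littermates provide the right comparison. Excluding ulcers avoids mistaking erosion for goblet loss.

The harder question is whether deletion stays confined to Paneth cells. Atoh1 is required for all intestinal secretory lineages, including goblet cells, so specificity rests on Cre never acting in a cell that later supplies the crypt. That is a reasonable approximation in young, healthy ileum. These mice, however, will have had months of ileitis, and inflammatory injury can return Paneth-lineage cells to a stem state. Any such cell would carry its Atoh1 deletion permanently, as would a stem cell that briefly expressed Cre. If it took over a crypt, that crypt would stop making goblet cells.

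Losing Atoh1 might limit this reversion, and its frequency here is unknown. Still, constitutive Cre allows 40 to 50 weeks for rare events to accumulate and for regenerative crypt fission to spread them. Goblet cells turn over within days, so they would quickly vanish from affected crypts, which could not compensate without Atoh1.

The controls would not resolve this. Lysozyme disappears under both selective Paneth loss and complete secretory failure, and goblet-free units can be well oriented and non-ulcerated. A single mean would blend the two states.

I would therefore expect goblet counts below littermate values, possibly far below, with patches or long stretches almost devoid of MUC2-positive cells. The mean should not be used for "Paneth cells absent" unless specificity is confirmed. The authors should inspect the per-unit counts for goblet-free runs and stain adjacent sections for chromogranin A, since loss of enteroendocrine cells across the same stretches would indicate broader secretory failure.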